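Illuminate just the thin layer where an endothelial cell meets its coverslip, and you can watch the protein DLC1 prevent the signalling switch Rho from turning on. Break the cells open and measure all their active Rho, and DLC1 seems to do nothing. The more unaffected material you take in, the fainter a confined effect becomes. Keep that in mind for this scheduling problem.

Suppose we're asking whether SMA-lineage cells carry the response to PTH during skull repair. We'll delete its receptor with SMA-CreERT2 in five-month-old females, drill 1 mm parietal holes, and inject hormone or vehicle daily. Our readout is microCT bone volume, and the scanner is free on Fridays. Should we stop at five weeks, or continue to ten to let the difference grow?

Well, what else accumulates while we wait? Our number includes tissue that we haven't manipulated, just as the cell extract includes Rho that DLC1 never restrained. The driver reaches the outer surface and leading edge, our version of that illuminated layer. It labels few cells along the dura, where roughly six tenths of the new bone appears. Waiting won't remove that bone from the scan, and we might still decide, wrongly, that the receptor doesn't matter.

So harvest at about five weeks, and give the spare time to histology. Beforehand, run injured reporters with the identical tamoxifen regimen to fix your primary sites. Cut sagittally through each defect's center and measure outer, edge and dural new bone as three separate areas per mouse. Then test whether genotype changes the PTH response at the sites where the driver recombines.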